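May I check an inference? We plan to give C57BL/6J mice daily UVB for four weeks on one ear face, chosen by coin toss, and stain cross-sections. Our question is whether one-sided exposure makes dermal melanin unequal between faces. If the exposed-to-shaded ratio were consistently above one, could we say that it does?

Your reference could itself shift, and that usually clouds a ratio. In cell-entry screens, scores are inflated when the supposedly universal control particle enters a cell line poorly. Likewise, the shaded dermis of these ears loses melanin, so the ratio overstates how much the exposed face gains.

For that to mislead, though, you would have to be claiming a gain. You are asking only whether the faces become unequal, and a loss on one side is as real a contribution to that as a rise on the other. The coin toss takes care of natural differences between faces.

So yes, you could. Calculate one log ratio per mouse, test the mean against zero, and report a UVB-induced asymmetry.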